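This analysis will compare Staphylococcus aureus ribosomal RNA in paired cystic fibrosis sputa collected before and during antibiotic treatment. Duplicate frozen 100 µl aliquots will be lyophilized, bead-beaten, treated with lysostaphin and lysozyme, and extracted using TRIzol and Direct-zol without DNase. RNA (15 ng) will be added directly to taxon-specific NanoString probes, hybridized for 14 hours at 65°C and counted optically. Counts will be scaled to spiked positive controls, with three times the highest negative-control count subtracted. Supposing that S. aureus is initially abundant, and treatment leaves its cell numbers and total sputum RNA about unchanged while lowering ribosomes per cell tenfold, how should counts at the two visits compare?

The assay measures S. aureus rRNA per 15 ng of total RNA. With cell numbers and total RNA unchanged, a tenfold loss of ribosomes per cell means tenfold less target in the reaction. If a different answer emerged despite good controls, the cause would probably lie before hybridization, since the spikes never pass through extraction.

One candidate is unequal lysis. Antibiotics can alter the staphylococcal wall, and erasing the decline would require tenfold better recovery during treatment. Bead-beating dried material, followed by lysostaphin, lysozyme and TRIzol, attacks the cells in several independent ways. Modest recovery differences are possible, but one of that size is unlikely.

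Another is genomic DNA, which would stay constant and could put a floor under the counts because DNase is omitted. However, each genome has only five or six rRNA operons, against roughly thousands of ribosomes per cell initially and hundreds or more afterwards. Even complete DNA carryover would contribute only around a percent of the lower signal. Extraction removes much of that DNA, and without denaturation the remaining duplex is largely inaccessible to probes at 65°C.

Finally, abundant rRNA could exhaust its probe and compress the difference. As a rough estimate, this would begin to matter if S. aureus supplied several percent or more of all the RNA. Sputum RNA is usually dominated by host material, and the unchanged total fits S. aureus being a small share. Loading heavy enough for serious compression would also tend to show up as high binding density, and a diluted baseline sample would resolve any such warning.

Counts during treatment should therefore be about one tenth of the pretreatment counts, with an initially abundant target remaining above the subtracted background. That fall reflects ribosome content, and the counts alone would not distinguish it from a tenfold loss of cells.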